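A blank culture plate invites the verdict that a kidney stone was sterile. Yet a briefly ground stone can test negative when bead beating would recover microbes, probably because coarse pieces retain them. The size of the pieces can decide a result whenever something must move into or out of them.

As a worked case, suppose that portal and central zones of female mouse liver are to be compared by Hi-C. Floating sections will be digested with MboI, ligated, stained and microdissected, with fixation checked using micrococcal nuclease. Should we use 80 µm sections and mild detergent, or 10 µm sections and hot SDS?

The options differ in how much material lies between surface and target, and the more deeply a target is buried, the likelier it is to be missed. The 80 µm section is the coarse piece of stone, except that an enzyme must enter where microbes had to leave. It would handle well but lose contacts through underdigestion. Since pulverizing it would erase the zones, access must come from the blade and the detergent.

Choose 10 µm. MboI digestion of liver deteriorates above this thickness, possibly through restricted diffusion. A good micrococcal nuclease ladder confirms suitable fixation only, since that enzyme digests thicker sections too. Fragility is manageable: blocks fixed for 4 h at 17°C in 1% paraformaldehyde give 8–10 µm sections that endure 1.2% SDS at 65°C. Give them the full hour, then 1% Triton X-100, before adding MboI overnight.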